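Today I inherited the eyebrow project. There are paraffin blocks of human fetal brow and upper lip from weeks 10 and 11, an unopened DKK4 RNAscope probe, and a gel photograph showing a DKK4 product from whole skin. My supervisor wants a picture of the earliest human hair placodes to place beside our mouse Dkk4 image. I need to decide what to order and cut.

The ages are right, since placodes appear here around week 10. But I should expect the human picture to be blank. Native human placodes express other WNT targets while DKK4 stays at background. The gel doesn't reassure me, because a handful of transcripts can produce an endpoint band.

So what would make me believe an empty section? First, I need proof that it contains placodes with intact RNA. I'll order EDAR and co-stain.

Second, I need to see this human probe work, which the mouse slide cannot show. I'll request fresh skin and keep it on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum. Half gets 250 ng/mL WNT3A plus 500 ng/mL RSPO2, and half gets vehicle. Culture alone induces a little DKK4, so neither half represents native skin.

The figure will show mouse, native, vehicle and stimulated skin. If stimulation gives signal and native placodes don't, I'll write "below detection". If stimulation gives nothing, I'll troubleshoot the probe and ligands. The human evidence is thin, and I can't exclude a brief pulse of expression.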